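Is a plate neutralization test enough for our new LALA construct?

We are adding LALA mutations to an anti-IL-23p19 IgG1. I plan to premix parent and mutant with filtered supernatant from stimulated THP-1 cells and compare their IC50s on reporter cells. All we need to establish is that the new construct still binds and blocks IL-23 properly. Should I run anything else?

Most people would start with that premix titration, and here it is the right choice. Fc silencing does cost potency when CD64-positive THP-1 producers share the well, so predicting performance among those cells would call for co-culture. You are asking only whether the antigen-binding arms still work, and cell-free cytokine tests that directly. Run parent and mutant on one plate with an isotype control, covering both plateaus. If the curves agree within your normal assay variation, accept the construct as having kept its binding and blocking activity.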